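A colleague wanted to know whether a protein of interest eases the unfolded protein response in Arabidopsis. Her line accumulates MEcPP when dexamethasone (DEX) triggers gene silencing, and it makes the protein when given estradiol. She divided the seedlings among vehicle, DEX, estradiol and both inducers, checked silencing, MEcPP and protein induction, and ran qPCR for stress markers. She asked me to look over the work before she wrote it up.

Four treatments of one line are customary, but they cannot separate the protein from its inducer. Estradiol itself can lower MEcPP-triggered unfolded protein response markers in plants with no estradiol-inducible construct, leaving silencing and MEcPP unchanged, so her checks would miss it. I recommended dropping the unstressed groups and running the parental silencing line beside hers, each on DEX with and without estradiol. The protein's effect is the log2 change with estradiol in her line minus that in the parent. Evidence for this suppression is limited, and the parent will show its size.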